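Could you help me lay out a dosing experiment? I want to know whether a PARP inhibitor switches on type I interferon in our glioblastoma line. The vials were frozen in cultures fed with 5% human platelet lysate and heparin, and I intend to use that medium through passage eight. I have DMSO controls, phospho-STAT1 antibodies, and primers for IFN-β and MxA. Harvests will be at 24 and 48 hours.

Change the supplement before you dose. Human platelet lysate (hPL) can turn on interferon signalling in glioblastoma cells, so your DMSO wells may already be responding. That could mask the inhibitor's effect, or prime the cells to overreact. Dropping to 2.5% is no reliable cure.

1. Thaw into the familiar medium. At the first passage, move half the cells into 10% fetal bovine serum (FBS) without heparin, and keep half in hPL.
2. Grow them for two or three passages. Treat this as a first guess, since nobody knows how quickly the activation fades.
3. Seed unstimulated cells at equal density in FBS, FBS plus heparin, and your hPL medium. Harvest three independent cultures at 24 and 48 hours.
4. Blot phospho-STAT1, total STAT1 and a loading control, and measure IFN-β and MxA mRNA. Subtract the reference gene's Ct from each target's Ct to get ΔCt. Subtract the mean ΔCt of the FBS vehicle to get ΔΔCt, and report 2^(−ΔΔCt). Giving each medium its own calibrator would set every baseline to one and hide the difference.
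5. Continue when the FBS baseline stays low across passages, added interferon clearly raises phospho-STAT1 and MxA, and transfected poly(I:C) induces IFN-β. If the baseline remains high, adapt for longer or find stock that has never been in hPL.
6. Bank the adapted cells. Seed and dose in a single FBS lot, with matched DMSO in that medium as the vehicle.

If you must use hPL, confirm any hit without it and work at early passage, because growth can falter by about the fifth. The evidence is limited to few materials and does not separate lysate from heparin. Should your two media give equally low baselines and similar responses, you can reasonably stay with hPL.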